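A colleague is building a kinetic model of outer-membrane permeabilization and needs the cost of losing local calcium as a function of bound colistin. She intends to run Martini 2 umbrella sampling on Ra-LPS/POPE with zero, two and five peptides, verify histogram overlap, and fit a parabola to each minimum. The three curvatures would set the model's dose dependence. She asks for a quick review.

Two Martini 2 windows with the same calcium density can be in different physical states. Depletion freezes the local ions, core sugars and water, and colistin makes this happen with less calcium gone. Overlapping histograms don't test for it.

Her model would probably predict that colistin makes calcium harder to lose, since the peptide roughly doubles the curvature in Martini 2. Freezing is the likely cause. With one peptide, atomistic curvature falls slightly instead, though that comparison changes resolution and parameters together.

She should calculate the mean root-mean-square fluctuation of the lipid A phosphates in every window and plot it against calcium density, alongside the unbiased, peptide-free value. For fitted windows and sluggish ones, she should also map headgroup water over equal time spans, where frozen beads show up as sharp spots. Any curvature comparison that draws on frozen windows must be reported as confounded.

My recommendation is to run the sampling, but leave the dose dependence unset until the windows are screened and a second force field supports its sign.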